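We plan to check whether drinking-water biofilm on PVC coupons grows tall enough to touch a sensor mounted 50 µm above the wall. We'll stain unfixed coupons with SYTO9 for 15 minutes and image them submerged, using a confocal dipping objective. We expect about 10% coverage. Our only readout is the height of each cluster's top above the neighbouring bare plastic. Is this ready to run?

Most people would ask about shrinkage on drying, but your coupons stay underwater.

More interesting is that you apply a label from outside a dense object, which can leave the middle unmarked and apparently empty. Even thin, patchy drinking-water biofilms can show hollow clusters, probably because dye enters poorly. Their measured biovolume can stall while cells increase severalfold, so biomass trends need side views and independent counts.

That error matters when the interior contributes to the answer. You need only the position of the top, which is the first place that both dye and light reach. A cluster 60 µm tall would touch your sensor whether its centre glows or not. Stain and measure as planned.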